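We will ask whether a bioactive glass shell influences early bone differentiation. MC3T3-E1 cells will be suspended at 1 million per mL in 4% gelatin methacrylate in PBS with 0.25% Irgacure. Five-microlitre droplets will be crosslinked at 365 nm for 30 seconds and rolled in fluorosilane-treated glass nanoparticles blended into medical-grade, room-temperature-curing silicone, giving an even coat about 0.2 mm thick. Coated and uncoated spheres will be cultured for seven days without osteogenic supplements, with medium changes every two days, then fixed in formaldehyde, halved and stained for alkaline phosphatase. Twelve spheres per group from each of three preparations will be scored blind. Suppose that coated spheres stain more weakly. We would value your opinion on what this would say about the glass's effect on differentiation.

Let's draw what surrounds the cells: a continuous 0.2 mm layer of silicone rubber with glass buried inside. Silicone passes oxygen well, but barely passes glucose, amino acids or salts. We have sealed about 5,000 cells in gel made with PBS, so medium changes will hardly reach them. Only substantial cracks would prevent starvation over seven days, while uncoated spheres feed freely.

Next we consider curing. If this silicone is an acetoxy type, it releases acetic acid against the wet gel. With roughly 3 μL of coat around 5 μL of weakly buffered gel, that could kill cells early. A platinum-cured grade would avoid the acid but still seal them in.

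Can the glass act at all? It needs water to release its ions, and both the fluorosilane and the silicone keep water away, so we expect little exposure.

Weaker staining would therefore most likely reflect starved or dead cells, and would tell us essentially nothing about the glass's effect on differentiation. We should check viability in halved spheres on days one and seven, including a silicone-only coat. To test the glass, we should use untreated particles in a permeable hydrogel shell, compare with a glass-free shell, and normalise alkaline phosphatase to viable cell number.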